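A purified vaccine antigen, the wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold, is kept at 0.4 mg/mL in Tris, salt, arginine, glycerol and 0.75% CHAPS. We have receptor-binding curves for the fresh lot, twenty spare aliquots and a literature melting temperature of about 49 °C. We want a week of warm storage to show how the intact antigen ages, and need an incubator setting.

Most people would subtract a little from 49 °C and settle on 37 °C. To see why that fails, consider what produces a melting curve.

Folded and unfolded molecules interconvert with K = [U]/[F] = exp(−ΔG/RT). At the midpoint Tm, ΔG is zero, so ΔG ≈ ΔH(1 − T/Tm). The unfolded fraction, K/(1 + K), becomes

f = 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]),

with temperatures in kelvin and R = 8.314 J/mol/K.

Anything that preferentially binds unfolded protein raises K and lowers Tm itself. CHAPS probably does this here, bringing Tm to about 37 °C, where f is then one half. With an illustrative ΔH of 300,000 J/mol, f falls to 13% five degrees below Tm and 2% ten degrees below.

Hence, scan tryptophan fluorescence from 20 to 95 °C in the actual formulation. Hold 10–12 °C below the first transition's steepest point and beneath its onset, which means near 25 °C. Include a detergent-free control, because CHAPS's role is unproven. Detergents shift other proteins in either direction, so measure each new pairing.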